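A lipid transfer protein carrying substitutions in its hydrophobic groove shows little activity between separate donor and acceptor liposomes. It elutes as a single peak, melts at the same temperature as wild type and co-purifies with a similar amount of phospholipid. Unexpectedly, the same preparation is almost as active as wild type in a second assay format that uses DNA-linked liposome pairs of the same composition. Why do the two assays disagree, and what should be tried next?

Most likely, the mutant can still move lipid but is poor at binding or bridging membranes. With separate liposomes, the protein must bring them together or shuttle between them, whereas the DNA holds them close and bypasses much of that requirement. The normal elution, melting and lipid content argue against misfolding, although lipid occupancy says little about transfer speed.

I'd work through the possibilities in this order:

1. Membrane engagement is defective. Compare wild type and mutant by flotation with donor and acceptor liposomes separately, and measure tethering by light scattering or bead capture. Weaker binding or tethering would support this explanation. Increasing the acidic lipid, or anchoring a His-tagged protein through about 5% nickel-chelating lipid, may then restore activity without DNA.
2. The linked assay is hiding a real transfer defect. Small liposome pairs can equilibrate so quickly that a much slower protein looks normal. Titrate both proteins down over a tenfold to thirtyfold range and compare initial rates where they scale with concentration. If a gap opens, use those conditions from then on.
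3. The linked signal comes from lipid mixing. Close apposition can promote fusion or hemifusion, particularly with zipper-like DNA and PE-rich membranes. Run linked liposomes without protein and with an unrelated membrane-binding protein. With NBD lipids, also quench the outer leaflet with dithionite and remove the excess beforehand, since remaining dequenching suggests inner-leaflet mixing. Hemifusion can escape this test, so try less PE or a longer linker too.

Start with the titration, using the same liposome batches with complementary or noncomplementary DNA so that linkage is the only difference. Run flotation alongside it. If binding and tethering are normal and the discrepancy survives dilution, vary the linker length and measure lipid loading and release from single liposome populations, as the mutation may affect how the protein docks productively.

For now, don't describe this mutant as transfer-deficient or use it that way in cells.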